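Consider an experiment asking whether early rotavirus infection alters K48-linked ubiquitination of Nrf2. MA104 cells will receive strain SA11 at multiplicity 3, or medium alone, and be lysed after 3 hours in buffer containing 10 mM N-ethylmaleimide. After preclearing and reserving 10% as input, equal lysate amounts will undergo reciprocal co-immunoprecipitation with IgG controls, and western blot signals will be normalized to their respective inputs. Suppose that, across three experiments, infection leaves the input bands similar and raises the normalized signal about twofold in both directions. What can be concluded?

Normalizing to input works best for a stable protein whose abundance is comparable between samples. Nrf2 is short-lived and stress-responsive, so equal lysate need not mean equal Nrf2, and a changing denominator could manufacture a ratio. To explain your result, though, the input would have to fall by about half while the recovered signal stayed constant. Your inputs are similar, so the increase lies in the precipitated material. Similar ubiquitin inputs also argue against a general rise in K48 chains.

Co-immunoprecipitation was also designed to preserve complexes, whereas you are asking about a covalent modification. A ubiquitinated partner, such as Keap1, could contribute signal in both directions, and IgG controls would not reveal it. That partner would have to carry a substantial share of the recovered chains and change with infection. This is possible, but Nrf2 is itself a heavily K48-ubiquitinated substrate, making it the likelier carrier. Your existing blots can help here: Nrf2 recovered with the K48 antibody should run as a ladder or smear above its usual position. An increase confined to unmodified Nrf2 would indicate association instead.

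Finally, the method needs the modification to survive handling, and these conjugates are readily stripped or degraded. N-ethylmaleimide at 10 mM blocks most deubiquitinase activity in both lysates. Without a proteasome inhibitor, you are seeing a small steady-state pool, which limits sensitivity but does not undermine a reproducible signal above IgG.

You can reasonably conclude that SA11 infection raises K48-ubiquitinated Nrf2 about twofold at 3 hours, before any evident change in total Nrf2, taking the quantified signal to be the higher-molecular-weight material. A pull-down after denaturing lysis would formally confirm direct attachment. The result does not distinguish faster ubiquitination from slower removal of the conjugates, identify the ligase, or yet show increased Nrf2 degradation.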